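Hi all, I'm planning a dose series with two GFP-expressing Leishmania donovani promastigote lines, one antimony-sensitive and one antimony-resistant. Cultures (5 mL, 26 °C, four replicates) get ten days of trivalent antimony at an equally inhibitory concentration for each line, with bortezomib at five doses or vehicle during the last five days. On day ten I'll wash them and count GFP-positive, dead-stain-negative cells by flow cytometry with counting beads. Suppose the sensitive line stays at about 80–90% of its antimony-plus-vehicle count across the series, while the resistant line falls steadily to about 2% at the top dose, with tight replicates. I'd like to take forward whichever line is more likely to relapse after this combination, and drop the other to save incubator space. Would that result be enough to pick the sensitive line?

The proposed result would leave the sensitive line with roughly 40 to 45 times the relative survival of the resistant line. Counting noise is an unlikely explanation, given beads, tight replicates and a steady dose response. Unequal antimony pressure is also a weak objection, because inhibition was matched and each line has its own vehicle reference. The difference in intact, fluorescent cells would be credible.

Relapse, however, depends on how many cells can divide once the drugs are gone, and 2% may be plenty. Assuming a vehicle culture of a million cells per mL, the resistant flask would still hold 100,000 cells, against about four million in the sensitive flask. That gap is only about five and a half doublings, or under three days at a typical doubling time of twelve hours. A few extra days of recovery lag would erase it.

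The ranking would also reverse if the fraction of counted cells able to regrow were more than about 45 times lower in the sensitive line, for example 1% against 50%. Nothing in the assay excludes that. GFP is long-lived, proteasome inhibition may prolong it further, and a dead stain reports only membrane failure. A nearly flat response could therefore reflect dormant cells that tolerate bortezomib and later recover, or irreversibly damaged cells that have not yet lysed. These predict opposite outcomes but give the same count on day ten.

It is therefore very likely unsafe to choose on this result alone, although the sensitive line may yet prove the right one. Keep both lines through a washout experiment. Plate the washed vehicle and top-dose cells by limiting dilution in drug-free medium, which needs little incubator space, and follow them for three to four weeks. Take forward the line yielding more regrowing cells per original culture, using time to regrowth to settle a near tie.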